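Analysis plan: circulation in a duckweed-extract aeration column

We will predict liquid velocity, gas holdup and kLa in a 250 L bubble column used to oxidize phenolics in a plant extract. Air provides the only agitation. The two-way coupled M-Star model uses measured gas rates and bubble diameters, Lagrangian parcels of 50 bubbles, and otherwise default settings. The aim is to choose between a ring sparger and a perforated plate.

Before comparing spargers, we will check the third-law coupling exponent, n, and set it to 1. A parcel of N bubbles applies N^n times one bubble's force to the liquid. With the default M-Star has used, 0.5, our parcels would push like seven bubbles and give roughly half the circulation. Slower flow holds gas longer, so kLa would barely change and cannot serve as our acceptance test.

We will run one reference with individual bubbles, scaling down both it and the matching parcel case if necessary. Time-averaged velocity, holdup and kLa will be compared separately. At this scale, n = 1 should recover the reference velocity, although kLa may be slightly low. That bias grows with parcel size, so we will use the smallest affordable parcels.

Each run will be inspected for an unstable free surface and local gas fractions above one, which are chiefly a concern when full coupling is carried to industrial scale. We will rank the spargers only after validating N and n together against measured circulation and holdup.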